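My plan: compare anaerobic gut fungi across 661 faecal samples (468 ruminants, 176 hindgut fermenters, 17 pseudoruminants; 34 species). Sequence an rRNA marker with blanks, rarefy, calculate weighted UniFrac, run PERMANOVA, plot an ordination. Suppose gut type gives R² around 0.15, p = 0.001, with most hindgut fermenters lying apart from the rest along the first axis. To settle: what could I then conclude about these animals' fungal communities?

A significant PERMANOVA can arise because groups have different centres, different amounts of scatter, or both. The distinction deserves attention with groups of 468, 176 and 17, since the test becomes too liberal when smaller groups are more dispersed. For scatter to explain this result, however, the groups would have to share roughly the same centre, with one forming a wider cloud around the other. Instead, most hindgut fermenters lie apart along the leading axis of an ordination that does not use the group labels. Moreover, R² measures variation among centroids, and about 0.15 is far above the roughly 0.003 expected by chance for three equally dispersed groups of this total size. Plausible differences in scatter could not close that gap. A dispersion test would add description, but a significant one would not erase the shift.

The other issue is that gut type is a property of species, and related species share it along with diet and other traits. The 661 samples represent only 34 species and few independent origins of each digestive system. If horses and their relatives supply most hindgut samples, the contrast could be largely an equid one. This leaves the observed difference intact, but it limits attribution to gut anatomy, and the sample-level p value overstates the evidence for a general rule across species. Colouring the ordination by host family and comparing species centroids would show how widely the pattern holds.

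The supported conclusion is that faecal anaerobic fungal communities in these animals differ in abundance-weighted phylogenetic composition by gut type, chiefly between hindgut and foregut fermenters. Gut type is associated with about 15% of the variation, leaving most within the groups. The result does not by itself establish that gut type causes the difference, or that the 17 pseudoruminants differ from ruminants.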